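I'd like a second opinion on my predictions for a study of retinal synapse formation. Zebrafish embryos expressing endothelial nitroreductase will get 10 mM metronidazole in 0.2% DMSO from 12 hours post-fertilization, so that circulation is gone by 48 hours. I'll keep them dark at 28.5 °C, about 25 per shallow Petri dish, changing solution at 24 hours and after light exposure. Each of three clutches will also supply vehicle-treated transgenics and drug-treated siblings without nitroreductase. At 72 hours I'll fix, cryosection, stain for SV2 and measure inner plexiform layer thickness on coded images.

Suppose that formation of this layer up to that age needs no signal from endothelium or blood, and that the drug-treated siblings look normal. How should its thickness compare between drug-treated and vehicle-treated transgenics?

If I imagine this ending with a misleadingly thin layer despite normal controls, the cause would have to be a consequence of ablation itself, which neither control group undergoes. My first suspect is oxygen starvation once circulation stops. For that to thin the layer, the retina would have to depend on blood for oxygen before 72 hours. But embryos this small meet their needs by diffusion and can develop for days without a heartbeat. With about 25 in a shallow dish, I think significant hypoxia is unlikely.

Next I wonder about collateral injury. Activated metronidazole acts largely within the cells expressing nitroreductase, so I expect little killing of neighbouring neurons, and the normal siblings argue against toxicity from the drug alone. Losing circulation can also cause oedema, but that would have to stunt the eye or delay development appreciably. I would expect some pericardial swelling by 72 hours, with serious deterioration mostly later, and the same sections will show whether eye size has changed.

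Given that the layer needs no endothelial or blood-borne signal, I predict an SV2-positive inner plexiform layer of about the same thickness in drug-treated and vehicle-treated transgenics at 72 hours.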